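Flow-chamber imaging is meant to measure how many bacteria have fastened themselves to a surface. The gentle current used for growth, however, leaves settled cells lying there, and these stain too. A mutant that barely attaches can therefore look only mildly impaired. Any method that takes position as proof of attachment risks the same overcount.

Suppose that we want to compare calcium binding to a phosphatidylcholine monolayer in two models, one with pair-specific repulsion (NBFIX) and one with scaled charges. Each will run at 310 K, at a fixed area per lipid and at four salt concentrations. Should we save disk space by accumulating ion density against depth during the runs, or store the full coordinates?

The first option records location alone. Wherever attached and loose objects share a location, such a record adds them together. Water penetrates among lipid headgroups, so a fully hydrated ion can lie level with a coordinated one, much as a settled bacterium lies among anchored ones. A weakly binding model could then pass as the equal of a stronger one.

On phosphatidylcholine bilayers, the two models can indeed give similar profiles although NBFIX, which suppresses direct contact, binds far less calcium. For a monolayer this is a suspicion, and testing it requires the coordinates, so store them.

Loose bacteria must be flushed away, but ions can be sorted by distance. In each frame, count every calcium ion within 0.325 nm of any phosphate or carbonyl oxygen once, after confirming that this cutoff matches the first minimum of the calcium–oxygen radial distribution function. Average, divide by the number of lipids, and compare the models on a plot against the concentration remaining in bulk water.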